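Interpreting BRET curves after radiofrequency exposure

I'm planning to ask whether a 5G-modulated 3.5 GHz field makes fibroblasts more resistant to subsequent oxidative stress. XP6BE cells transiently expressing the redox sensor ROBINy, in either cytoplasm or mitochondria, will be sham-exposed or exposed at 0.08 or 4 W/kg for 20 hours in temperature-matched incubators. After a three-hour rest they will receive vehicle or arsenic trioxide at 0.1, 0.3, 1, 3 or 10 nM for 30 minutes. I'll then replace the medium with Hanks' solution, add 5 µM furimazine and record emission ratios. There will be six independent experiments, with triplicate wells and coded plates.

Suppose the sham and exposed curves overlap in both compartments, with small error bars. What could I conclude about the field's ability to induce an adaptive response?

An adaptive response can only show itself when the cell meets a challenge it would otherwise struggle with, so the place to start is what these fibroblasts experience. They spend 20 hours in the field and then rest for three. Any protection built on newly made antioxidant enzymes or glutathione should outlast that interval, so the rest is unlikely to erase it.

Next comes half an hour in at most 10 nM arsenic trioxide. Measurable oxidative stress in cultured fibroblasts generally takes micromolar concentrations, often for hours, so even the top dose is roughly a hundred to a thousand times too low. The little arsenite that enters meets millimolar glutathione and an active thioredoxin system, and the cell's redox balance should barely move. XP6BE cells are defective in nucleotide excision repair, but that gives no reason to expect such extreme redox sensitivity within 30 minutes.

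The arsenic is then removed, and the cells sit in Hanks' solution while furimazine is added and the plate is read. A reversible sensor can relax within minutes as the cell reduces it, so any slight disturbance may fade before measurement. This is secondary to the dose, but it pushes in the same direction. Adapted and unadapted cells would both be read essentially at rest.

The overlapping curves will therefore most likely be two flat lines at the vehicle value, and small error bars would not make them evidence against adaptation. They would show only that exposure left no detectable lasting shift in the resting sensor signal. To test adaptation, first establish a dose and time that clearly move the ratio in sham cells in each compartment, trying roughly 1 to 100 µM arsenic, with hydrogen peroxide as a sensor check. Then use a submaximal challenge, read with the stressor still present, and include a known preconditioning treatment to show that protection is detectable.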